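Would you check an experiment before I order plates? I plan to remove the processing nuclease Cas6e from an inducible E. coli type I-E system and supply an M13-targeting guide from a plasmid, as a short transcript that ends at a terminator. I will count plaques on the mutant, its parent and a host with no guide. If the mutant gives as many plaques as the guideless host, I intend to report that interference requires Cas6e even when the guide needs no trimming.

That conclusion needs a transformation assay. In this system, a cas6e deletion supplied with a guide gives no protection against M13 plaques, yet cuts transformation by a target plasmid about tenfold. Plaquing misses the activity even though the intact system acts much more strongly on phage than on plasmids.

Keep your terminator-ended guide, and build three plasmids compatible with its vector. One is empty, one carries the protospacer with a functional PAM, and one carries that insert with a single protospacer mutation that abolishes targeting.

Induce the cas genes in mutant and parent before making them competent, starting with 1 mM each of IPTG and arabinose if your promoters respond to those. Electroporate 10 ng of each plasmid separately, select for it, and calculate colonies per microgram. Do this at least three times.

Compare the plasmids within each strain, since the escape version excludes poor competence and nonspecific insert effects. Expect a target-only drop of roughly 100-fold in the parent and tenfold in the mutant. With that result, report that interference persists at reduced strength without Cas6e.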